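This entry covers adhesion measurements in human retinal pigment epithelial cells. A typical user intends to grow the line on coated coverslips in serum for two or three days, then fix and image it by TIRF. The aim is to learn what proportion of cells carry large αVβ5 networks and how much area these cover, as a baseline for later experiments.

A quick run on vitronectin, scored by clathrin, could wrongly suggest that networks are rare and small. In serum-grown C2C12 myoblasts, they appear by about ten days on vitronectin and within one to three on fibrillar collagen I, and are only about one-fifth covered by clathrin. A human retinal pigment epithelial line also forms networks, but the myoblast timings are not like for like and need checking in your cells.

1. Prepare collagen on ice to prevent early gelling. Mix 8 volumes of rat-tail collagen I, 1 of 10× DMEM and 1 of 10× reconstitution buffer, and verify a pH close to 7.4. Begin by trying 3–4 mg/mL stock, with 26 mM sodium bicarbonate and 20 mM HEPES in the final mix.
2. Centrifuge (9,000 g, 3 minutes, 4 °C) and coat cold coverslips very thinly. A thick layer lifts cells beyond TIRF's 100–200 nm range.
3. Rest them on ice for 5 minutes, then form the fibrils at 37 °C in 5% CO₂ for 30 minutes. Keep them wet. Coat a second set with 5 µg/mL vitronectin.
4. Seed both sets equally from one batch, without β5 overexpression, in medium with 10% serum. This keeps clone and integrin level from confusing the comparison.
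5. Fix at 24, 48 and 72 hours and score the fraction of cells with networks. This step matters most, since fixing too soon makes capable cells look negative.
6. Count and outline only interconnected structures with αV and stonin1 but no vinculin. Vinculin identifies focal adhesions, while shape rules out plaques and retraction fibers.
7. Divide the clathrin-positive area inside each outline by its total area. Measuring it afterward keeps clathrin-free regions in the result.
8. Include β5 knockdown and Matrigel as negative controls. Expect diffuse stonin1 with the former, and verify suppression by the latter at your endpoint, as the expectation is for 24 hours.

Adopt the coating and earliest time that reliably give networks in your line, and take the baseline there.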